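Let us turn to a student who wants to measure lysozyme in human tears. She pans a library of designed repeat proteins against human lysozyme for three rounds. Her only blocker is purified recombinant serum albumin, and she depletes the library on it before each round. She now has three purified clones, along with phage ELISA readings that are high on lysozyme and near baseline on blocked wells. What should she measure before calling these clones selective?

Begin by asking what proteins the library met. When a blocker contains a relative of the target, clones that bind both can come through despite depletion. Had she used milk, I would tell her to test α-lactalbumin first, because it shares lysozyme's fold, and a clean result on serum albumin would say nothing about it.

But look at her blocker. It is a single recombinant protein, and despite the similar name, serum albumin is unrelated to α-lactalbumin or lysozyme in both sequence and fold. There is no blocker homologue to chase. She can build the ordinary panel around what her reagent will meet in tears.

First, she reviews target and blocker-only wells from each round. Her low background is what we hope to see.

Second, she checks a list of tear proteins for relatives of lysozyme, and gives priority to any present at meaningful levels. She can also include lactoferrin, which is unrelated but abundant there.

Third, she adds the serum albumin, since the library encountered it. If there is room, she adds cytochrome c, which is positively charged like her target.

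Fourth, she titrates each clone against lysozyme. For roughly micromolar binders, twofold steps from about 0.08 to 10 µM make a sensible start, and she goes lower if the responses saturate. Any sample homologue gets the same series. Unrelated proteins need only the top concentration.

Fifth, she runs the unselected scaffold against everything, which tells her whether binding was acquired during selection.

Finally, for any homologue tested, she divides its Kd by the lysozyme Kd, keeping the assay orientation and fitting model the same. A ratio near one means no discrimination, and a Kd beyond her highest concentration is only approximate.

If a clone binds the unrelated proteins, suspect stickiness. If it binds lysozyme and the controls are negative, she goes ahead with her tear assay.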